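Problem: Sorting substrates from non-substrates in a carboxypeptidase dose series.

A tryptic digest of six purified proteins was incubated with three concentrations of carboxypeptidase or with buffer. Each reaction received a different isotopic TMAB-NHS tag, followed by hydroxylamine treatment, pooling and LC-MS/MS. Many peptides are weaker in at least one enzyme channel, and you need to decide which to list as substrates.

Possible cause: Besides cleavage, peaks can shrink because TMAB-NHS impurities iodinate Tyr and His or cyanylate Cys. Each tag is prepared separately, so losses can differ by channel. Hydroxylamine does not reverse iodination, and normalization cannot repair losses confined to certain residues.

Remedy: Exclude every peptide containing Cys, Tyr or His from quantification, including its unmodified form. That is the form being depleted, even when no side product is detected.

Repeat the search with variable iodination of Tyr and His (+125.897 and +251.793 Da) and cyanylation of Cys (+24.995 Da). Verify tag counts, charges and fragments. For retained peptides, calculate cleavage as 1 − enzyme intensity / control intensity. At the top dose, at least 60% indicates a good substrate and 20–60% a weak one, provided the loss follows dose. Assess rising products separately, and reassign tags between replicates.

Expect to lose about half the library, and report the three residues as untested. Not every batch is necessarily affected, but relax the exclusion only if identical untreated aliquots labeled with every tag give equal channels and negligible side products.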